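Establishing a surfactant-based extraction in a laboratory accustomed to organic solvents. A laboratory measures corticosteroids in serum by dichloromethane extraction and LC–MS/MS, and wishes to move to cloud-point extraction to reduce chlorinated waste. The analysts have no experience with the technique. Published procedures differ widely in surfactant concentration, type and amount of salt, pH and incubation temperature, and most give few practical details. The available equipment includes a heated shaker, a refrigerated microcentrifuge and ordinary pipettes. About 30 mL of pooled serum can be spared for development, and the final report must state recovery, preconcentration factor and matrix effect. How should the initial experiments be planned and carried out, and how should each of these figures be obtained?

Start with Triton X-114, which clouds near 25 °C, and optimise around one simple procedure. At 250 µL per extraction, the pool allows 120 tubes.

1. Establish the chromatography first. The steroids must elute before the surfactant, which should be diverted to waste. Practise phase separation on aqueous standards to save serum.
2. Mix 250 µL of serum with labelled internal standards and bring to 1 mL, with final concentrations of 2% w/v Triton and 4% ammonium sulfate. Shake at 45 °C for 15 minutes, then spin at 10,000 g for 5 minutes with the centrifuge warm, since cooling reverses separation.
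3. Chill briefly, pipette off the upper water layer and estimate the remaining volume against a marked tube. Make up to 400 µL with acetonitrile, spin out the protein and inject 2 µL.
4. Screen Triton (1 and 3%), salt (2 and 6%) and temperature (40 and 55 °C) in a duplicated factorial with four centre points, using 20 tubes. Keep pH near neutral, as these steroids do not ionise in the useful range. Allow 25 tubes for refinement and reserve the rest for validation.
5. At low and high concentrations, prepare five replicates each of serum spiked before extraction (A), extract spiked afterwards (B) and neat standard (C), with identical added amounts and final volumes. Subtract the unspiked serum response from A and B, because cortisol and cortisone are endogenous.
6. Using raw peak areas, calculate recovery as 100 × A/B and matrix effect as 100 × (B/C − 1), where negative values mean suppression. Also report the matrix effect normalised to internal standard, ideally in six individual sera.
7. Calculate the preconcentration factor as fractional recovery multiplied by serum volume over final extract volume, and state this definition. Here, 90% recovery gives 0.56, a net dilution.

Finally, compare real samples with the dichloromethane method. If sensitivity is inadequate, supported liquid extraction with ethyl acetate or MTBE also eliminates chlorinated waste.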